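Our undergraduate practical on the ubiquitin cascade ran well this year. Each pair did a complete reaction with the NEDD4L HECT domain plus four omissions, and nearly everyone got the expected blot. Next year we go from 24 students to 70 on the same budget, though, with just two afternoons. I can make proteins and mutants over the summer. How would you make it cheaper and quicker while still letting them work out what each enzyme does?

I would drop the western and read everything on Coomassie gels. That removes antibodies, membranes and several hours, and students can see the enzymes as well as the products. I would also replace some omissions with charging reactions, because omissions show that each enzyme is needed but not what it does.

Over the summer, make ubiquitin, E1, UBE2D2 or UBE2D3, and the HECT domain, plus catalytic cysteine to alanine mutants of the E2 (C85A) and HECT. Start with E1, usually the most troublesome prep. Pilot 20 µl reactions with 0.5 µM E1, 5 µM E2, 2 µM HECT and 50 µM ubiquitin in HEPES at pH 7.5, with 5 mM magnesium chloride, 2 mM ATP and minimal reductant. A hundred reactions need only about 1 mg of ubiquitin and 0.1 mg of E1.

On the first afternoon, have 18 groups of three or four work out the order using coded enzymes. They test each alone, the three pairs and all three together, for ten minutes at 37 °C, then split the samples into unheated nonreducing buffer and reducing buffer. With a marker, that fills one 15-well gel. E1 loads alone, E2 gains a reducible ubiquitin only with E1, and all three give a ladder that survives reduction. The E1 shift is small, so check that your gels resolve it. Run for about 40 minutes and use a rapid stain.

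On the second, let them predict and test what happens without ATP and with each mutant. Dead E2 stops ubiquitin at E1, whereas dead HECT leaves it on E2. The HECT thioester is fleeting, so if you want them to see it, pilot a version lacking the last four residues, which should load but ligate poorly.

If tanks are limiting, have groups share gels and pool images. Fluorescent ubiquitin is better if you already have an imager, as it skips staining. Freeze single-use aliquots, and keep one proven set of samples for groups whose reactions fail.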